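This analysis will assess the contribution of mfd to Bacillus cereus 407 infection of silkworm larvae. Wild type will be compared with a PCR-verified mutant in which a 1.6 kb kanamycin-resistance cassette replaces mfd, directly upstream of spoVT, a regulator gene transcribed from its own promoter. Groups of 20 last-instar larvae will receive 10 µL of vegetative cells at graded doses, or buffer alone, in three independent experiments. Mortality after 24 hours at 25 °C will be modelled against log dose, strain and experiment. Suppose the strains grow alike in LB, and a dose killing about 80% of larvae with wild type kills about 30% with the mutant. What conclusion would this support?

A fall in mortality from 80% to 30% at the same dose is about a ninefold reduction in the odds of death. The question is whether anything other than loss of mfd could plausibly produce so large a change.

The cassette could disturb spoVT, and PCR verification would not reveal that. For this to explain the result, spoVT expression would have to change and that change would have to affect killing within a day. The gene has its own promoter, so interrupting transcription from mfd should not silence it. More importantly, SpoVT acts in the forespore late in sporulation. These larvae receive vegetative cells and die during active infection, whereas sporulation mainly follows nutrient exhaustion in the cadaver. Even reduced SpoVT should therefore have little effect on this endpoint. Read-through from the cassette could conceivably produce SpoVT in vegetative cells, but it would have to make enough to repress virulence substantially while leaving growth untouched, which is an unlikely combination.

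The mutant might instead be generally unfit, through either the deletion or the burden of resistance. Similar growth in LB argues against a defect large enough to account for the difference. Poorer survival specifically inside the larva remains possible, but that would be part of the contribution being tested.

The result would support the conclusion that mfd contributes to the virulence of B. cereus 407 in silkworm larvae, with the mutant attenuated but still able to kill. Provided buffer controls survive, the strain effect is best reported as a ratio of 24-hour LD50 values from the fitted curves. The data would not identify the mechanism or distinguish delayed from prevented death. Complementation would strengthen the attribution, but a polar effect on spoVT is not a likely alternative explanation.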